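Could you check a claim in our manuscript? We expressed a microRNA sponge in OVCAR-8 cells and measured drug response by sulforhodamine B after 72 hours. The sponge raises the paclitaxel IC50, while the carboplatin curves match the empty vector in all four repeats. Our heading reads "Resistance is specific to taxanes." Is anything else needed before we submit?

A protein stain counts doomed cells alongside survivors, and carboplatin-damaged cells may take days to die. Your matching curves could therefore conceal substantial resistance. Neither consistent repeats nor the paclitaxel shift shows that you waited long enough.

Run 72-hour and 120-hour carboplatin exposures together, three times independently, adding lower doses and keeping untreated wells growing throughout. Compare IC50(sponge)/IC50(vector) at each duration. Evidence for such masking is narrow, so let these plates decide. Meanwhile, remove "specific" and state that no carboplatin difference was detected at 72 hours, with longer exposures untested.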